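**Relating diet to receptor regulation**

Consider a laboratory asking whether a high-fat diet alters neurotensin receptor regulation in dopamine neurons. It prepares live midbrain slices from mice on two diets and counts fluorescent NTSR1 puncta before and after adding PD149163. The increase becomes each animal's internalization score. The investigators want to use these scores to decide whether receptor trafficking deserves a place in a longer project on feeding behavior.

Puncta accumulate both during drug exposure and earlier, when slicing probably liberates native peptide. That earlier uptake depletes surface receptors and compresses scores, potentially obscuring a dietary effect.

Recover and hold both groups' slices in 1 μM SR48692, a reversible antagonist. Withdraw it only at imaging, record a drug-free baseline, then apply 10 μM PD149163, which acts despite carryover. Subtract each slice's baseline from its later counts. These scores do not establish potency or onset speed. Because the improvement remains unmeasured, check it first against slices recovered without antagonist.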